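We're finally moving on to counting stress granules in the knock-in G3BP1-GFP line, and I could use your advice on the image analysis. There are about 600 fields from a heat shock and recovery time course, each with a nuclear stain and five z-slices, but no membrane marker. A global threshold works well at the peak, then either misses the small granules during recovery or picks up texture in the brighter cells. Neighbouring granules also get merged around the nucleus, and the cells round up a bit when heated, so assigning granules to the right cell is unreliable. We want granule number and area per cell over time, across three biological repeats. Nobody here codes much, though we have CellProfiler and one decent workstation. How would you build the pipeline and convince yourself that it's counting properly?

I'd stay in CellProfiler, enhance spots before thresholding, and use the diffuse G3BP1-GFP as your cell marker. Correct the illumination and make maximum projections, provided cells don't overlap.

Find the nuclei, then grow cells from them with IdentifySecondaryObjects using Propagation on smoothed GFP. If rounded cells defeat this, try Cellpose with both channels. Discard border, mitotic and dead cells.

Run EnhanceOrSuppressFeatures on Speckles, with a feature size just above your largest granules. Divide by each cell's median GFP so bright cells don't yield more texture, then apply one threshold throughout. Start with diameters of about 0.4 to 4 µm, declump by intensity with little smoothing, and assign granules with RelateObjects. If texture still gets through, train an ilastik pixel classifier, which needs no coding.

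To validate, have two people blindly mark about 100 cells not used for tuning, covering unstressed, peak and recovery samples from every repeat. The pipeline should match them about as well as they match each other, without errors that track time or brightness. Unstressed cells should score near zero, and shifting the threshold by 20% should preserve the time course's shape.

Then freeze the settings and run everything, saving outline overlays. Keep cells with zero granules and use the three repeats as your n. Where perinuclear granules remain inseparable, trust total area per cell over number.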